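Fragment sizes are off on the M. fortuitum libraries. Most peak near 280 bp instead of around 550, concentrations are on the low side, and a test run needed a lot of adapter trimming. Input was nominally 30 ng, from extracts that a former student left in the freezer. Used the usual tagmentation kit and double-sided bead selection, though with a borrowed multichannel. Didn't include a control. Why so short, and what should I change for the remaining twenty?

My best bet is that the old extracts contain less intact DNA than you think. Too little input gets over-tagmented, and degraded DNA starts short, so either gives small, weak libraries. At 280 bp, your inserts are only about 150 bp, which explains the adapter trimming.

Bead selection is a close second, because it should have removed most fragments that small. Too much bead suspension in the first cut discards the fragments you want, and too much in the second retains short ones. Check the multichannel by weighing water from each channel, and look for a pattern by row.

Before using the remaining twenty, measure them by dsDNA Qubit and run several on a gel or genomic TapeStation. Then prep two alongside good control DNA, using a trusted single-channel pipette and saving an aliquot before selection. If only the old extracts give short libraries, blame the DNA. If all three now work, suspect the multichannel. If the control is also short, compare its traces before and after selection to separate bead problems from tagmentation problems.

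For intact DNA, recalculate the input from Qubit, aiming for 100 ng or more with Illumina DNA Prep, or your own kit's specified amount. For degraded DNA, re-extract, since M. fortuitum grows within a week, or use a ligation kit with little or no fragmentation. Your existing libraries may still serve for SNP calling if trimmed coverage is adequate.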